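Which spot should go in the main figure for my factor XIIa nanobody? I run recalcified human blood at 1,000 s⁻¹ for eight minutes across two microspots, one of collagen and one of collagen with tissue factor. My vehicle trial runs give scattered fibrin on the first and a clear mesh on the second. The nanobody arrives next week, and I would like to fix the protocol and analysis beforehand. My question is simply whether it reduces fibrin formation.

Most people would choose plain collagen, reasoning that tissue factor (TF) bypasses factor XIIa. That can make a good inhibitor look weak, because scattered fibrin leaves little to lose. Choose collagen/TF. During brief perfusion at arterial shear, fibrin on immobilised TF can stay partly XIIa-dependent, and the absolute drop can be greater there. Such a drop would not by itself mean your nanobody is nonspecific.

For coating, use a pair of 2 µL drops of fibrillar collagen I at 50 µg/mL for an hour. Rinse, put around 500 pM TF on the downstream spot, then block. Try several TF levels with vehicle and corn trypsin inhibitor (CTI). Higher levels start fibrin earlier, and you want most vehicle fibrin arriving between four and eight minutes.

From each volunteer, test vehicle, nanobody, 40 µg/mL CTI added during collection, 1 µM inactivated factor VIIa, and CTI plus inactivated factor VIIa. Recalcify right before entry with one part 63 mM CaCl₂/32 mM MgCl₂ buffer to ten parts blood. Take platelet and fibrin pictures every two minutes, count only fibrin signal brighter than platelet-bound fibrinogen, and write down the onset time.

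For the figure, plot the baselines and each volunteer's vehicle-minus-treated coverage on both spots. Subtract the plain collagen difference from the collagen/TF difference to compare surfaces. Percentage inhibition is misleading when the baseline is almost blank.

Be aware that labs have had mixed results, and the sparse evidence supports a direction only. Check it yourself: TF should bring fibrin forward, inactivated factor VIIa should hold it back, and the blocker combination should be stronger than either component. Should CTI leave fibrin unchanged, revisit the TF level before blaming the nanobody. I would not assume any of this for soluble TF, denser TF, venous flow or plasma in a static well.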